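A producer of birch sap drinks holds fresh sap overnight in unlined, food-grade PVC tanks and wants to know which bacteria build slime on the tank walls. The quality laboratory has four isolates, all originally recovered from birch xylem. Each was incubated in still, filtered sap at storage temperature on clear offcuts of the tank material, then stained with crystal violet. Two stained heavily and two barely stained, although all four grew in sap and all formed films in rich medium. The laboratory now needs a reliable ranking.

The test pieces are made of the very material whose fouling is in question. This matters because weak staining in sap, alongside strong staining in rich medium, can mislead when plastic is used to represent the inside of a plant. Xylem vessels have cellulose-rich walls, and a bacterium that attaches poorly to plastic might still colonize them. For that question, one would test a wall-like coating such as carboxymethyl cellulose anchored by dopamine. The producer's bacteria meet bare PVC in standing sap, so the ordinary uncoated assay is the right model.

1. Cut equal pieces of tank material, clean and disinfect them alike, and rinse thoroughly with sterile water. Place each in a separate well.

2. Wash the cells of each isolate and suspend them at OD600 0.1 in one batch of filtered sap. Cover the pieces with equal volumes, and prepare blanks with sterile sap.

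3. Incubate without shaking at the tank's temperature for its normal holding time. Measure the final culture density so that poor growth can be distinguished from poor attachment.

4. Remove the liquid and move the pieces to clean wells. Stain with 1% crystal violet for 25 minutes and wash three times.

5. Image at least ten fields per piece at positions chosen beforehand. Divide stained area by total area, average the fields, and subtract the blank value.

6. If absorbance is also wanted, elute each small piece in 200 µL of 95% ethanol, read at 590 nm, and subtract the matching blank.

7. Repeat with independent cultures and rank the isolates by their means, showing the variation between cultures.

Isolates that repeatedly grow but leave little stain can be reported as weak biofilm formers on this PVC when grown alone under these storage conditions. If the initial pattern holds, the two heavy stainers should be the first targets when cleaning procedures are checked.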